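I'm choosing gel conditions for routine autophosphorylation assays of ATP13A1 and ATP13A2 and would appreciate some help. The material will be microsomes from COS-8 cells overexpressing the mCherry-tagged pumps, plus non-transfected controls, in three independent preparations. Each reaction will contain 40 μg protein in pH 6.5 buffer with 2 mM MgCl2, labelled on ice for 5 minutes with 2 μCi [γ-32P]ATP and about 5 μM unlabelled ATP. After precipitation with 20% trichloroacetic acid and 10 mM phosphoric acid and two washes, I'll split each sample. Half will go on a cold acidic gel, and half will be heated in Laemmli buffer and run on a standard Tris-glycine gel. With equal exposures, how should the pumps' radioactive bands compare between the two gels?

Heating in Laemmli buffer and running a Tris-glycine gel were developed for separating polypeptides, and they work for phosphoproteins when the label is a stable ester on serine, threonine or tyrosine. Your pumps instead form an aspartyl phosphate, which survives cold acid but hydrolyses readily with heat or alkali. Heating will remove much of it, and running at around pH 9 will remove more. These large membrane proteins may also aggregate when heated.

Microsomal kinases could add stable label that survives both gels. To even out the bands, however, that labelling would have to exceed autophosphorylation. Ice, pH 6.5 and only 5 μM ATP all disfavour kinases, while each active, overexpressed pump labels itself directly, so I would expect only minor background.

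You should see clear bands at roughly 155 to 165 kDa on the acidic gel, above the non-transfected controls, and faint or absent pump bands on the standard gel. The two pumps need not label equally. Use the cold acidic gel routinely, with unheated samples in acidic loading buffer. Loss of the band after hydroxylamine treatment would confirm the acyl phosphate.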